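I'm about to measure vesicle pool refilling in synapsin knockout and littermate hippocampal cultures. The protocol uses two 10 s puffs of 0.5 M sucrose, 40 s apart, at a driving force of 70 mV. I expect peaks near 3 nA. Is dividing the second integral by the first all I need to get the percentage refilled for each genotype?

That division can understate refilling, because the first puff may leave access resistance about twice as high for the second. With full refilling, the peak ratio would be roughly 1/(1 + I × ΔR/V). At your current and driving force, an extra 7 MΩ of uncompensated resistance gives 0.77, although charge usually suffers less. Support for the doubling is slim, so make measuring it your priority.

1. Program a 5 mV hyperpolarization 100 ms ahead of each puff. Its amplitude over the peak capacitive current gives the resistance. Report both values and their ratio by genotype.
2. Use compensation if it is stable, and fix rejection limits now.
3. Where I × R is appreciable, with R the uncompensated resistance, recalculate current magnitudes as I/(1 − I × R/V), subtract the plateau and integrate. This is only a sensitivity check.
4. If recovery declines with I × ΔR, test whether partial block with a slowly dissociating antagonist improves it.
5. Confirm that the genotypes have similar amplitudes and resistance increases, then present their relative charge recovery at 40 s instead of a percentage refilled.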